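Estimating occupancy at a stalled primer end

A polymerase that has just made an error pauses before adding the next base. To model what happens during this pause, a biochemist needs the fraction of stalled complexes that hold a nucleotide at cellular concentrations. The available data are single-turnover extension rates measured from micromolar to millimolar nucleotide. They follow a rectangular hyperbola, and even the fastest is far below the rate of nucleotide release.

Most readers would take the half-maximal concentration, K½, as Kd and calculate occupancy as [N]/(Kd + [N]), where [N] is free nucleotide. Yet K½ can be several to roughly ten times the net Kd under these very conditions. With a tenfold error, a half-occupied site appears about one-tenth occupied. One explanation is that a second nucleotide associates weakly and stimulates catalysis, so that rate ceases to track filling of the active site.

Occupancy therefore requires its own measurement. Attach a fingers-domain fluorophore that leaves activity and fidelity intact, and prevent reaction with a dideoxy primer, keeping DNA in excess over enzyme. Add nucleotide in increments, starting well under K½. After correcting for dilution and inner-filter absorption, fit the net Kd.

Confirm this value kinetically. At constant free magnesium, record stopped-flow traces from tens of micromolar to several millimolar and fit kobs = kclose[N]/(Kground + [N]) + kopen. Kground is the dissociation constant before closure, and the rate constants describe closing and reopening. The titration should agree with Kground/(1 + kclose/kopen). Release, measured by trapping free nucleotide with excess unlabelled enzyme on extendable DNA, should agree with kopen.

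Because a blocked primer can behave differently, repeat the series to completion with a normal primer and gather quench data under identical conditions. Fit all raw data together by numerical integration, linking constants across primers only where justified. If the discrepancy survives, try a branch activated by a second nucleotide, since additional equilibrated conformations cannot produce it. Examine confidence contours, then calculate the branch's share of product at cellular concentrations, where it may be small.

Finally, calculate occupancy from the normal primer's net Kd, and list Kground and K½ separately. Support for the second site is indirect and confined to one polymerase and one mismatch, so each new system needs this comparison. Quench data alone supply a Km and leave occupancy undetermined.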